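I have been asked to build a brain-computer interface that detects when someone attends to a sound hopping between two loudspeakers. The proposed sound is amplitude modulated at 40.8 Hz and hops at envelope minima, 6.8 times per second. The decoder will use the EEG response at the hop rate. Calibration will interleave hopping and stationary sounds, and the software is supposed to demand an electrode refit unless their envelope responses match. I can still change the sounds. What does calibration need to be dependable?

The refit rule worries me most. Switching a tone's interaural phase at 6.8 Hz raises the average measured 40.8 Hz response above that for identical sound in both ears, with no change in envelope. Loudspeaker hops are a different manipulation, so I can't assume the same size or even sign, but I could end up locking out users whose electrodes are fine.

Six times my hop rate is exactly my modulation rate. I am inclined to think the increase with phase switching comes from that sixth harmonic adding to the envelope response. A longer calibration window would leave them in the same bin.

With phase switching, the difference is undetectable at 81.6 Hz, which makes that my best candidate. I'll pilot it with interleaved hopping and stationary trials, comparing 81.6 Hz, the neighboring harmonics at 74.8 and 88.4 Hz, noise in nearby nonharmonic bins, and rejected epochs.

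I'll build the prototype at 81.6 Hz with 6.8 Hz hops. Until the pilot shows matching envelope responses well clear of noise, only noise and rejection rates will trigger a refit.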